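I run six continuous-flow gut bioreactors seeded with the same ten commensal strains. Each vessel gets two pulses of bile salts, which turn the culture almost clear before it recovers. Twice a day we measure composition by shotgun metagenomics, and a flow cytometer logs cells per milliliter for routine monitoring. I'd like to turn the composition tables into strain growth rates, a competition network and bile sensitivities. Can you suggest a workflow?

Your cytometer log will tell you which of those outputs deserve confidence. With fractions p, bile input u and reference strain D, Lotka-Volterra dynamics give:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Using composition alone treats density N as 1 throughout. You might expect clearing to damage mainly the network A, the only term N multiplies. Yet the growth rates g can disagree completely with a density-aware fit, while A is moderately well preserved and the sensitivities B are preserved best.

1. Calculate N as each cell count over the grand mean, then calculate its variance. This is the decisive check. Around 1 or beyond, draw no conclusions from composition-only growth rates. Far below 1, reasonable agreement is likely.
2. Replace p with (p + ε)/(1 + 10ε), beginning at ε = 0.001, because forecasts can be sensitive to smaller values. Set abundances x = Np.
3. Pick as D the consistently detected strain whose Δlog p/Δt varies least.
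4. Model log-ratio change per unit time from the previous p and u, and Δlog x/Δt from the previous x and u. Apply ridge regression to both, as elastic net could zero different coefficients. Choose individual penalties for g, A and B by withholding entire vessels.
5. Take D's parameters away from the absolute estimates, then compute one correlation between fits for each class.
6. Report bile sensitivities after subtracting the value for the strain that moves least during pulses.
7. Test predictions for withheld vessels against an unchanged composition. They can be accurate even when growth estimates disagree.

Each relative coefficient is a contrast with the reference, so distrust the signs of small ones. Log-ratios also cannot describe complete washout. The warning level comes from scant mouse evidence, with much larger variances unexplored, so use step 5 to see how it applies in your reactors.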